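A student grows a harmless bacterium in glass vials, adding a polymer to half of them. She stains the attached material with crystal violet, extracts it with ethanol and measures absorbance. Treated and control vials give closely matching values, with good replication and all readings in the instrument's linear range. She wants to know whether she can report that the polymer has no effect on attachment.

Question 1. What do her readings establish?

They show only that ethanol-extractable dye did not detectably differ. A polymer that changes the layer's density or composition may also change the share of dye that ethanol releases. Treated vials could bind more, keep the excess and yield matching extracts. Neither replication nor linearity reveals dye that stays on the glass.

Question 2. What complete procedure would expose such a difference?

She should wash each vial three times with water, stain with 0.05% crystal violet for two minutes and wash three more times. Next she shakes it gently in ethanol for an hour, using about 5 mL per 30 mL vial and wetting the whole ring, and reads at 570 nm. She drains the vials and inspects them against white.

The decisive step is to add the same volume of 10% (v/v) acetic acid to those same vials, including controls and any that look clean. After an hour, she reads at 570 nm against acetic acid. If color remains, she repeats this for all groups until readings approach the blank. Uninoculated vials with and without polymer go through every step as blanks.

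Question 3. How should she reach a conclusion?

Absorbance depends on solvent, so she prepares standards in each and calculates dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope. She compares and reports both fractions and their sum. Ethanol mass divided by the sum estimates recovery, and ethanol alone is adequate if recovery is nearly complete or equal across groups. She cannot assume that a longer ethanol soak or acid alone would suffice without checking what each leaves behind.

The second fraction may leave her answer intact, but she can call staining unchanged only if the confidence interval for the difference in totals excludes meaningful effects. Claims about cell numbers need independent confirmation, because matrix also binds the dye.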